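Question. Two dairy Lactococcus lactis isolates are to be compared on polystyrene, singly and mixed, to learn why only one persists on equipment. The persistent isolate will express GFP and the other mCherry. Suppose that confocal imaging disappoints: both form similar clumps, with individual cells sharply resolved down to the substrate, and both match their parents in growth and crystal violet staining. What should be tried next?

Model answer. Inadequate imaging is the obvious suspect, but cells resolved throughout the depth make it unlikely that a gross structural difference is being missed.

More important, each isolate is seen only through its own engineered derivative. Unequal alterations to two subjects can hide a difference as easily as create one, by moving one subject toward the other.

If the nonpersistent isolate normally spreads flat but clumps when tagged, architecture would be wrongly dismissed as an explanation for persistence. Something of this kind is possible in Streptococcus mutans, where an mCherry construct can aggregate one clinical isolate while leaving a second as it was. Support is sparse and the mechanism unknown, so in Lactococcus it remains a hypothesis.

The next step is to build the two missing strains, giving each isolate a GFP and an mCherry version. The growth and staining results do not clear the labels, because they measure quantity and not arrangement. Image all four separately with both parents, using one spectrally distinct counterstain, five or more sites per sample and at least three independent experiments.

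Where an isolate's versions disagree, the parent decides which is faithful, and it need not be the green one. If the parents also clump alike, the resemblance is real under these conditions. Repeat the mixture only with derivatives that reproduce their parents' structure.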